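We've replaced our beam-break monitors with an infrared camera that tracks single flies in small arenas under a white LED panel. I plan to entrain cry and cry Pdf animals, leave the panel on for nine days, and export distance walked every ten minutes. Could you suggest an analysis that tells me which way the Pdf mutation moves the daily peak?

Plan several panel settings before you film. In these double mutants, brightness can determine whether the peak falls hours before or hours after that of cry flies, whose timing is nearly steady. Better tracking cannot reveal this from one setting.

Provide about 30, 300 and 1,000 lux, measured beneath the arena lids, with around 30 animals of each genotype per setting. Check the edges as well as the center, intermix genotypes, and keep temperature and entrainment equal.

Fit a cosine to each animal's distance trace on the second day of constant light, because the mutant rhythm dies away after four or five cycles. Use the longer recording for rhythmicity and period. For each setting, calculate ((mutant − control + 12) mod 24) − 12 from the circular mean peak times. Test for changes between settings by bootstrapping whole animals.

Timings from beam counts may not transfer to video, so repeat your own series. Name an overall direction only if all settings agree, and otherwise report each shift with its illumination.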